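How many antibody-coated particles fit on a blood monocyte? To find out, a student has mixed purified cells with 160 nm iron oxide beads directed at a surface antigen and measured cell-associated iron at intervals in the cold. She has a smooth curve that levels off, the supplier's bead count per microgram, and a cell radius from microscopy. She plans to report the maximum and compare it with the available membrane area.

Give the cells successive portions of fresh beads, and take capacity from the point where another portion adds nothing. The reason follows from counting what each incubation supplies.

Let S be the capacity, D the dose per cell, and p the share of beads whose antibodies are numerous and well oriented enough to attach. If attachment is effectively permanent, binding ends when either space or competent beads run out, so the first plateau is approximately

B₁ = min(S, pD).

Both outcomes yield a smooth, flattening curve. When p is a few percent, however, cells can stall near half capacity with almost all beads unbound. Extra time supplies no new binders. Replacing the suspension does, giving

Bⱼ₊₁ = min(S, Bⱼ + pD).

Successive loads therefore become equal only at S. This leads to the procedure.

1. Set up parallel samples of a million cells in 100 µL of cold PBS with BSA.
2. Add 70,000–200,000 beads per cell, converting to mass with the supplier's count.
3. Hold at 4°C for 30 minutes, mixing gently every 10 minutes.
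4. Centrifuge at 300 × g for 10 minutes, remove the supernatant, and resuspend with unused beads. Stop different samples after one, two, three, four and five incubations.
5. Wash each twice and measure iron against bead standards containing cells.
6. Process antigen-negative cells likewise, because nonspecific binding grows with each exposure.
7. Report the load at which specific binding stops increasing. Label B₁ an apparent plateau at its dose.

The model is tentative, since bead variability has not been measured directly and experience covers few products. It also predicts that one larger dose could work, so include a single incubation of equal total dose and duration.

Finally, close packing gives 0.91 × 4R²/r² beads for cell radius R and bead radius r. Reasonable inputs move this ceiling severalfold, so agreement with it cannot establish that the surface is full.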